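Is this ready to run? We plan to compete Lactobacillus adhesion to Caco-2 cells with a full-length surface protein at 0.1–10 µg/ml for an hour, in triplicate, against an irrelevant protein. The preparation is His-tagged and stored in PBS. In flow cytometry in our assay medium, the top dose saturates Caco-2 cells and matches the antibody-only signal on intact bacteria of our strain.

Whenever a whole attachment protein is used as a blocker, I ask whether it can hold both of the things it is meant to separate. If so, it may fasten them together. A recombinant adhesin that reattaches to bacteria can tether enough of them to host cells to raise adhesion tenfold or more, hiding real competition. Such a protein has to be cut down to a fragment that binds only the host.

That requires a hold on the bacterium, however, and your cytometry shows none in the relevant medium at your highest dose. Your protein can occupy Caco-2 sites without recruiting bacteria to them, so truncation would gain you nothing.

Run it as written, adding protein and bacteria together. Divide bound bacteria per cell by the control value to obtain R, and report percent inhibition as 100 × (1 − R).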